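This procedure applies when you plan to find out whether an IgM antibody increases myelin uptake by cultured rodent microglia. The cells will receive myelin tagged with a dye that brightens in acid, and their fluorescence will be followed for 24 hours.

1. Include vehicle, isotype and test antibody on each plate. Control IgM can reduce the signal below vehicle, as ChromPure Human IgM does, making an ineffective antibody seem active.
2. Match buffers and IgM doses, so that neither explains a difference.
3. Repeat independently at least three times, because wells on one plate miss variation between experiments.
4. Report background-subtracted test/vehicle, test/isotype and isotype/vehicle ratios with log-based confidence intervals. These show stimulation, specificity and the control's own effect, respectively.
5. Record increased uptake only when the test/vehicle interval exceeds 1, because vehicle represents basal uptake.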